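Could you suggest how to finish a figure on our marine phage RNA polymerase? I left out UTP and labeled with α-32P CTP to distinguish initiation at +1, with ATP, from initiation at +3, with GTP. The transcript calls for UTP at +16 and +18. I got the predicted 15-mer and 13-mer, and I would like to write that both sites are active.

Identify the 15-mer's 5′ end first. Omission stops can leak, and a +3 transcript that slips past +16 and halts before +18 is also 15 nucleotides long.

Repeat the reaction with γ-32P GTP as the only label, skip phosphatase, and include inactive polymerase to check for kinase labeling. Any polymerase-dependent signal at 15 nucleotides reveals read-through from +3. Run γ-32P ATP separately, remembering that a positive result there still allows a mixture. Meanwhile, report +1 usage as lying between zero and its apparent share.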